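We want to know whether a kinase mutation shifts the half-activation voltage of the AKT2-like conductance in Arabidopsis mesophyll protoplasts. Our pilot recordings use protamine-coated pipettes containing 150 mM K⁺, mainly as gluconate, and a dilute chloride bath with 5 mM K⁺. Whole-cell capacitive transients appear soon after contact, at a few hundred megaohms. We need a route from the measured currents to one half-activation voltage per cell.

The measured current sums background and gated components:

I = G_b(V − E_b) + (G_max − G_b)P(V − E_rev).

Here P is fractional activation, G_max is plateau conductance, and the E terms are reversal potentials. Extracting P requires the background conductance G_b to remain constant across sweeps.

That requirement determines the hold. These cells open before gigasealing, and holding them near K⁺ equilibrium often produces escalating inward current and cell loss. Therefore, command 0 mV before contact, wait for the current to fall and stabilize, usually within ten minutes, and return there for 20–30 seconds between sweeps. This choice comes from one laboratory's experience and has no established mechanism, so verify stability with small resistance-test steps.

Because P remains high at this hold, leak subtraction would remove signal. Instead, set P with one-second steps from +120 to −160 mV, each followed by a 30 ms ramp from +70 to −70 mV. If P barely changes during the ramp, the current is linear with slope G = G_b + (G_max − G_b)P. Substituting Boltzmann gating with charge z gives:

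G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

Fit each cell using junction-corrected step voltages, then compare V½ between genotypes.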